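A detection reaction responds to everything you put into it, including things you never meant to add. Consider testing sheep for a respiratory bacterium. Purified nasal DNA can come up negative by PCR, then positive when diluted, because dilution relieves inhibition, possibly from the mass of other DNA.

Or consider preparing DNA for sequencing. An enzyme must snip open a hairpin adapter, and it does so readily in clean buffer. In the finished joining reaction it barely cuts, probably owing to a leftover nobody has identified. Both reactions falter because of the company their targets keep.

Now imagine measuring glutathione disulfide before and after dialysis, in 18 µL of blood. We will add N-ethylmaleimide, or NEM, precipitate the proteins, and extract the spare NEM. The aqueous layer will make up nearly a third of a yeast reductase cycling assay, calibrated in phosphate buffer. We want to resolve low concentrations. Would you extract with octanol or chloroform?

Look at how much of that reaction has been through an earlier treatment. At such a proportion, even a modest residue can hold an enzyme back, and the calibration never feels it. Our aqueous layer is the swab extract or the joining mixture, and our reductase is the enzyme at risk. We would underestimate concentrations and lose the weakest samples. Diluting would weaken those further, so we want a cleaner extract.

No analogy tells you which solvent provides it. You have to know that chloroform leaves about two-fifths of the rate, dichloromethane about half, and ethyl acetate far less, probably because they dissolve in the water. Octanol leaves about 95%. So shake 150 µL of supernatant with 750 µL of octanol for two minutes, spin, and remove the top layer. Three rounds eliminate about 99% of the NEM, with no evaporation. Take your standards through those same rounds.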